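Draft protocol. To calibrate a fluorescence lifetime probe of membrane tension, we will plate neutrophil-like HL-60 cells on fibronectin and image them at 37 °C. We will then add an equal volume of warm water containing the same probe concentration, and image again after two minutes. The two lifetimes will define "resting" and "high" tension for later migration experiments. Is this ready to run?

Comments. Dilution of the probe is the obvious concern, but the water carries its own, so that is covered.

Less secure is the upper standard, whose value is assumed from a change in size. Enlarging something tightens its covering only if the covering resists, and a pleated one may simply open out under almost the same load.

These cells are heavily pleated. Doubling a sphere's volume takes about 60% more area, and neutrophils keep roughly 100% in reserve. Your two standards could therefore have the same tension. An unchanged lifetime might lead you to discard a good probe, while a shift caused by some other osmotic effect would be labelled as tension in every later experiment.

In half-strength medium, these cells can nearly double in volume with no detectable rise in tether force, probably because their folds supply the area. Results differ between laboratories, so test the standard first.

1. Pull tethers from the same cells before and two minutes after dilution, on your fibronectin surface. Measure volume separately, and include an isotonic sham.
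2. Square the force ratio to get the apparent tension ratio, assuming constant bending rigidity.
3. Confirm that you can detect the fall caused by Arp2/3 inhibition.
4. If swelling leaves force flat, try stronger dilutions, and accept a "high" standard only where force rises in intact cells.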